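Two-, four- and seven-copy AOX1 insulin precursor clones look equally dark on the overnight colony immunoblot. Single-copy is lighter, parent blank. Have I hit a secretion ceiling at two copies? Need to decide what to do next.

You can't call a ceiling from that blot, and my first bet is that the assay has saturated. Overnight capture and enzymatic development flatten the differences between good producers, so all you know is that two copies beat one. Insulin precursor yields in Pichia can keep rising well beyond two copies, so keep all the clones and compare them in liquid culture.

Grow the one-, two-, four- and seven-copy clones and the parent in BMGY, in triplicate, with independent clones at each copy number if you have them. Resuspend in 25 mL BMMY in 250 mL baffled flasks at the same OD600, about 1 for Mut+ strains. Induce at 28 to 30 °C, add 0.5% methanol daily, and sample at 24, 48 and 72 hours, recording OD and saving pellets. Measure precursor by reversed-phase HPLC if possible, and compare both titer and titer per biomass. Otherwise, use Tricine gels or twofold dilution dot blots against a standard. Use 0.2 µm membrane, since such a small protein is poorly retained.

For a quick indication meanwhile, spot equal cell numbers, induce, then capture on fresh membranes for 30 minutes and two hours and develop briefly. If the clones separate, the overnight blot was saturated. If they don't, wait for the flasks.

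If titer rises with copy number, take the best two clones to a fermenter, where rankings can shift. If it really plateaus, blot the pellets. Accumulating intracellular precursor suggests a folding or export limit, so try induction at 20 to 25 °C, then PDI1 or HAC1 coexpression. If nothing accumulates, check copy number and transcript by qPCR after induction, because tandem copies can recombine out and transcription can level off. Rising transcript with flat product would suggest degradation or a translation limit. Where clones truly tie, choose the lowest copy number, which usually grows better and is more stable.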